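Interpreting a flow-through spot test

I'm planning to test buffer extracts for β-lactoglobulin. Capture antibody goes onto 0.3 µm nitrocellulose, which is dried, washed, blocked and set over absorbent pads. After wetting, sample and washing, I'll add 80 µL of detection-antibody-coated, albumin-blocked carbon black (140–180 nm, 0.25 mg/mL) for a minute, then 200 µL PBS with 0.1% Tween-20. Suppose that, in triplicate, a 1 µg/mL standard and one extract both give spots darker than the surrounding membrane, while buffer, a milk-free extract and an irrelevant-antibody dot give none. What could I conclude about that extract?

The carbon particles are about half the nominal pore width, so some could lodge in the membrane, slow the flow and leave a grey background after washing. To mislead you, that trapping would have to hide a real spot or create a false one. It has not hidden these spots, since both stand out from their surroundings. Nor would it select the capture dot only when standard or this extract is applied. The irrelevant-antibody dot shows that deposited protein alone does not hold the carbon, and the buffer and milk-free extract show that the capture antibody needs something from the sample to do so. Any greying would mainly cost you contrast near the detection limit.

You can conclude that the extract is positive for immunoreactive β-lactoglobulin, reproducibly and above the test's detection limit, which indicates whey-containing milk material in the sample. The standard confirms that the sandwich works at 1 µg/mL. Report the result as a qualitative positive, since assigning a concentration would take a standard curve and dilutions of the extract.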